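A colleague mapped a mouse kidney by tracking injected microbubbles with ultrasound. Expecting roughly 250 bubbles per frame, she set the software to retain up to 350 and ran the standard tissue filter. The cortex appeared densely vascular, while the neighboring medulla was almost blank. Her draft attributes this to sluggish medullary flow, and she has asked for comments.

That interpretation is premature. Clutter and noise also count toward the 350, so together with bright cortical bubbles they may displace an entire faint bed. She should check by lifting the limit and changing nothing else. Connected medullary vessels that stand out against an avascular area would show that processing caused the blank. Lifting the limit also lets false detections in, so measurement requires a further pass. She should register the frames, filter out tissue, subtract the avascular area's intensity standard deviation, and only then localize, with no limit that frames routinely reach.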